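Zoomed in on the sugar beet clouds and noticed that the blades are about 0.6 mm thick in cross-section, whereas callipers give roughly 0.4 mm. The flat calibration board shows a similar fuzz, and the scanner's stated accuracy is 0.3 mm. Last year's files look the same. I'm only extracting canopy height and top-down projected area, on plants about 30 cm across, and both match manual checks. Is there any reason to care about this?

No, not for those measurements. The extra 0.2 mm is within the scanner's stated accuracy, and the similar fuzz on the flat board points to ordinary measurement noise. It's negligible on plants 30 cm across, as your manual checks confirm.

It would only matter if you later wanted blade thickness or tissue volume from the clouds. For height and projected area, carry on as you are.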